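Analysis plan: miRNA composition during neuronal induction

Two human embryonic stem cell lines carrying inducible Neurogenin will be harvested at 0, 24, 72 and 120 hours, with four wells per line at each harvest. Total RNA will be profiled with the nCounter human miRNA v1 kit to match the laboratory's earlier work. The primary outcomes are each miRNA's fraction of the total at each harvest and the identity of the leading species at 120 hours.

The customary validation would be qPCR of the largest counts and changes. That leaves false negatives unexamined, and this kit can overlook miR-124 even where it is the main neuronal miRNA, inflating all other fractions severalfold. We will therefore proceed as follows.

1. We will reserve RNA from every well and list the miRNAs expected at each stage. miR-124 will receive qRT-PCR regardless of its counts, as will listed species that are absent or near background.

2. We will also assay miR-302a, miR-96, miR-9 and miR-103, comparing 5S-referenced ΔΔCq fold changes with those from positive-control-normalized counts. At least two concordant, well-detected miRNAs will serve as anchors in each sample.

3. A missed target will be assigned the mean, across anchors, of anchor counts × 2^(Cq anchor − Cq target), well by well. Readings that track properly or are confirmed scarce will stand.

4. Totals, fractions and ranks will be recalculated, with substitutions identified as qPCR-derived in every figure.

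Fractions will be reported as approximate, alongside anchor spread and single-anchor rankings. Because evidence of the detection gap is sparse, one lane will receive synthetic miR-124.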